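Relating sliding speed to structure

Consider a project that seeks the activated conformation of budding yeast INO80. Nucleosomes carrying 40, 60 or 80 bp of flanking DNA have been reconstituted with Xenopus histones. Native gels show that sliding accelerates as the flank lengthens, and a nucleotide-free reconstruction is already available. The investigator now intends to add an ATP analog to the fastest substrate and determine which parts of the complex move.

Such data arise from a complex of enzyme, DNA and histones, and every rate or map reflects all three. Frog histones are customary, but they probably hold yeast INO80 in a ground state. Flank dependence persists, although even the best substrate in this series will slide roughly fiftyfold too slowly and may show no response to the analog.

The remedy is to reconstitute with yeast H2A, H2B and H3. Xenopus H4 may be retained with little effect.

Confirm the gain on identical 80 bp flanks, mixing 10 nM nucleosomes with 40 nM enzyme at 10°C so that the rise can be sampled. The remodeled fraction follows y = p + (y0 − p)exp(−kt), climbing from y0 to plateau p with rate constant k.

Both structures must then be determined on the new substrate, including the nucleotide-free one. Classify the particles jointly and compare the conditions for nucleotide occupancy, lobe closure, unwrapped DNA and Arp8 module density. Preserve good classes in which the module fades. Such fading suggests mobility, though it does not prove it.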